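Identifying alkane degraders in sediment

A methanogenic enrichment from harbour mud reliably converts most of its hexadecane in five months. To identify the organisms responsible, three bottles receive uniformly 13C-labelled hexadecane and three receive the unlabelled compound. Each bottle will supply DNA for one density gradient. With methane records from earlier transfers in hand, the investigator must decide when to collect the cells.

Harvest each treatment at the same conversion, meaning background-corrected methane divided by theoretical yield. Although ordinary isotope effects are small, labelled bottles can run one to two months late, so a shared date risks scant labelled DNA and mismatched growth stages. Evidence for this delay is limited, so follow both methane curves if possible. Otherwise, take the usual time to target, T, and harvest controls at 0.9T, T and 1.15T, but labelled bottles at 1.05T, 1.4T and 1.7T. Measure methane before extraction, and pair bottles by conversion regardless of age.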